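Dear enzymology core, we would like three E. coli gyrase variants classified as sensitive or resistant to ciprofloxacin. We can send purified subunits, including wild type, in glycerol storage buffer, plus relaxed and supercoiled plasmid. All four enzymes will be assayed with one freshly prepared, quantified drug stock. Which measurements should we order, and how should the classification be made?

Dear colleagues, people usually ask first about variation in drug strength, but your single fresh stock settles that.

The delicate step is putting different samples on a common scale. Dividing each by a reference of its own works only if that reference behaves as the calculation assumes. Sequencing analysts meet this when they scale RNA counts by library size: genes that don't grow proportionally come out distorted, even though overview plots look tidy.

A routine report from us would list catalytic IC50 and CC50, the concentration giving half of each enzyme's own maximal cleavage. That maximum can collapse in a resistant variant, while IC50 stays put and CC50 even decreases. You would receive a neat table in which an enzyme that the drug scarcely poisons appeared fully sensitive.

Please therefore order net cleavage plateaus alongside those values. We will verify drug-free activity and run replicate titrations to saturation, with equal enzyme and DNA throughout. We will quantify linear plasmid as a percentage of input and subtract each enzyme's own drug-free cleavage, since even a low baseline matters when the plateau is small. Each plateau will be reported relative to wild type, with its uncertainty. Poor responders can lose roughly five- to eightfold, but no cutoff is validated, so we will describe smaller losses as partial. A markedly lower plateau or higher CC50 will support resistance, and a sensitive call will need both preserved.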